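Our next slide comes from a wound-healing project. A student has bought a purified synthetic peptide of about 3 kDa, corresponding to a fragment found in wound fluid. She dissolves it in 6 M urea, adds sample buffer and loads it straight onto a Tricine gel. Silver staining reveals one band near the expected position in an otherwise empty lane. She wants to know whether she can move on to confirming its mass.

A lane like this is the product of two things: what was in the tube, and what survived the journey to the well. Few bands can mean a simple sample, or a complex sample that lost material during preparation.

The second explanation matters when wound fluid is spun through a cutoff filter in urea alone. Many peptides fail to reach the filtrate, probably because they cling to retained proteins or the membrane. There you would extract again, adding RapiGest or trifluoroacetic acid before filtration, and only then interpret the pattern.

Now trace this student's sample. It was a purified peptide, and it went directly from tube to gel. There was no membrane, and no protein fraction was set aside that could have carried peptides away. A single band is just what she should expect, and comparing extraction additives would answer nothing.

So she reads the gel in the ordinary way, as consistent with one main peptide of roughly the right size, and goes ahead with mass spectrometry.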